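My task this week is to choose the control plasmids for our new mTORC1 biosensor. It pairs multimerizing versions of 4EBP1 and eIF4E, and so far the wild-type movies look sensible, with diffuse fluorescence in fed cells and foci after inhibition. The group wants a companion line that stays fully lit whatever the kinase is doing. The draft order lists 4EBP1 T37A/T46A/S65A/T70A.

Are four substitutions enough? In this kind of sensor, inhibition still adds foci to that mutant. I would underestimate full signal, and counter-screening with it could discard true inhibitors. The order needs the remaining serines and threonines converted to alanine too. Alternatively, I could swap the RAIP docking motif for alanines, though that has thinner support.

Given the conflicting experience of other groups, I should compare the old and new designs at matched expression after roughly 12 hours in 50 nM Torin1 or vehicle. Only a line equally punctate in both, at a high level, qualifies.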